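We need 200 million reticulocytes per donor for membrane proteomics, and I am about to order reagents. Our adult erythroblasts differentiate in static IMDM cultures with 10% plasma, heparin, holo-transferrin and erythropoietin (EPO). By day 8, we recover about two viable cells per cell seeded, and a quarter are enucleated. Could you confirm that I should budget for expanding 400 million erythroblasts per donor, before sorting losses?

Pilot human plasma-like medium (HPLM) before ordering. Your arithmetic holds, but IMDM can limit output despite added plasma, and switching might halve the input you need. Because supporting evidence is limited, divide three donors' cells between both bases at matched density. Give each 2% human serum, 3 U/mL EPO and 500 µg/mL holo-transferrin, changing medium on days 3 and 6. Calculate day 8 yield as viable cells × enucleated fraction ÷ starting cells. Divide 200 million by the better yield, then add your allowance for sorting.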